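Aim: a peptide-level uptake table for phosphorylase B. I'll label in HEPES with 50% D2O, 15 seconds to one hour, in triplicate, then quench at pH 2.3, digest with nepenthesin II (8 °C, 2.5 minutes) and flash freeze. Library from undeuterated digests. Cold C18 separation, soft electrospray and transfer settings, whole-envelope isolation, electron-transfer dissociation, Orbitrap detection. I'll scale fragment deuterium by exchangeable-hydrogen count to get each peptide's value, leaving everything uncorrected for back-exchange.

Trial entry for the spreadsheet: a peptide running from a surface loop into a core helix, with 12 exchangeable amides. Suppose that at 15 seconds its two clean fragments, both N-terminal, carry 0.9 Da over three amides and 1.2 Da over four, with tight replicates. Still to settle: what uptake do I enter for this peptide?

Enter no whole-peptide value from these fragments. Scaling gives 0.3 Da per amide × 12 = 3.6 Da, but that is probably a substantial overestimate. Use the intact peptide's centroid shift against the undeuterated digest instead.

Scaling works only if deuterium is spread evenly along the peptide, either because it exchanged evenly or because it scrambled in the gas phase. Soft source and transfer settings, whole-envelope isolation and ETD are the conditions that minimise scrambling, so the label should largely stay where it went in. At 15 seconds, a surface loop will be heavily labelled while a core helix will have taken up little.

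Both fragments come from the loop end, and they share three amides. Their agreement and tight replicates say nothing about the other eight. If those eight are fully protected, the peptide carries about 1.2 Da, and the scaled entry would be threefold too high. If they were fully exchanged in 50% D2O, the ceiling would be 1.2 + 8 × 0.5 = 5.2 Da, ignoring their back-exchange. The structure favours the low end.

For the whole table, take centroids from MS1 scans, adding those scans to the method if necessary. Summing a complementary c/z pair is an alternative. Keep the ETD fragments for locating uptake within peptides.

For now, this row reads: "First four amides, 1.2 Da at 15 seconds, uncorrected; whole-peptide uptake awaits precursor centroid."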